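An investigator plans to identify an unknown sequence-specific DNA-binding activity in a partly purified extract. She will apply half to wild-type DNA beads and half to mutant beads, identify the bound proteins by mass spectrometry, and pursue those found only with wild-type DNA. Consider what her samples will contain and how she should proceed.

**1. How do proteins end up on each list?**

Both bead types collect many background proteins. Wild-type beads also capture much of the factor, and mutant beads can capture a little. The factor may thus be inconspicuous on one list and present on both, so her filter could remove it.

**2. How can she make subtraction safer?**

She can transfer each supernatant to fresh beads of the opposite type, wash with increasing salt, and elute with 1 M KCl. Extract reaching the second mutant beads has already lost much of its factor. After confirming that this control is nearly inactive, she subtracts it, ranks by spectral count, and tests the leaders individually and combined.

**3. Should she commit her whole extract to this?**

Not yet, since the extra round may or may not improve on the first. She should run both rounds in miniature with equal bead volumes, comparing all four eluates by gel shift and silver stain. She scales up crossing only if most wild-type activity remains and background or control activity drops.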